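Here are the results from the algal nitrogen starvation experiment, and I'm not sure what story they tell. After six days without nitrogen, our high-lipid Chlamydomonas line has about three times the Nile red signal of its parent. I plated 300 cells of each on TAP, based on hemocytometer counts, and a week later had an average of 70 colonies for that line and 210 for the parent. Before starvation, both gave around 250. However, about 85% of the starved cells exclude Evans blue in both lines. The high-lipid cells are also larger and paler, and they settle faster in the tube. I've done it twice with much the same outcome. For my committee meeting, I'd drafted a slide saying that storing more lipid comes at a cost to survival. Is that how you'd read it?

Not quite. Your data show that the high-lipid line recovers poorly from starvation, but not that the cells died during it or that lipid is responsible. Relative to unstarved controls, colony formation fell to about 28% in that line and 84% in the parent. Evans blue agrees with plating for the parent, so the interesting result is the large group of high-lipid cells that have intact membranes but make no colony within a week.

My best guess is that they have trouble restarting growth. Their pallor suggests greater loss of photosynthetic machinery, which could slow recovery or make them sensitive to light after plating. They could also be irreversibly damaged while still excluding dye, and a single count can't separate that from delay. Keep both lines' plates for another week or two, protected from drying, and mark new colonies every few days until each count levels off. Compare those final counts, and report the time taken to reach them separately. Next time, start a duplicate set in dim light. Late colonies would indicate delay, while rescue in dim light would point to light damage. Also return cells to liquid TAP and follow regreening and cell number for three days.

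Rule out a plating artifact too, because cells that settle quickly are easily lost between counting and spreading. Mix immediately before every transfer. Better still, inspect a more densely seeded plate under the microscope just after plating and again at two to three days, scoring the fraction of cells that divide, which doesn't depend on how many you delivered.

Faster settling fits larger cells or more starch, as lipid itself makes cells less dense. Size and pigment loss can also affect Nile red, so confirm triacylglycerol by TLC or GC, per cell and per biomass. To link lipid to poor recovery, you'd need independent high-lipid lines or a complemented strain, since one defect in the starvation response could cause both.

I'd title the slide "After nitrogen starvation, the high-lipid line forms fewer colonies within a week despite intact membranes." Show plating and dye results side by side, with both runs visible, and present the cost of lipid storage as a hypothesis you're testing.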